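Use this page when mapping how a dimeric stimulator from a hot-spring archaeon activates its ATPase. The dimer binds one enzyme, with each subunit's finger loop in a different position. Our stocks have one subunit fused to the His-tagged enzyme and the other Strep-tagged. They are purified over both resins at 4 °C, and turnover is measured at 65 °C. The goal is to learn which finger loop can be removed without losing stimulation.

These complexes are purified about sixty degrees below their assay temperature, so their composition at capture may not survive the reaction. Removing the fused subunit's loop can weaken enzyme contacts and liberate the Strep-tagged subunit, even though the dimer interface is unchanged. The resulting wild-type dimers may supply the missing stimulation.

1. Prepare wild type, each single deletion and the double deletion, because their stabilities can differ.
2. Compare early and late Strep fractions on a gel, keeping early, stoichiometric ones. Doubly tagged homodimers elute later.
3. Gel-filter cold and assay promptly to limit further separation.
4. Above all, measure every construct's mass by size exclusion with multiangle light scattering in reaction buffer at 65 °C. Free dimer or roughly doubled masses reveal reassortment. If the instrument cannot run that hot, preheated samples can expose damage, but a clean trace is provisional because cooling may permit reassembly.
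5. Declare a loop removable only when its mutant is both active and intact. Otherwise the rate, whether high or low, belongs to a mixture.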